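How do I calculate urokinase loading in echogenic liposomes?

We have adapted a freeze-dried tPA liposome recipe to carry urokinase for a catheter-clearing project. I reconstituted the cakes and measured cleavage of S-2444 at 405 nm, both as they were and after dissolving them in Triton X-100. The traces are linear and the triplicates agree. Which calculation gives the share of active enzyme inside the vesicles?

Best answer: You need two more conditions. With tPA, liposomes of this type can let small peptides reach the cargo while keeping proteins out. If yours do likewise, "lysed minus intact" assigns internal urokinase to the outside.

PAI-1 also inhibits urokinase, so use it to switch off the exposed enzyme. Make four equal-volume mixtures: untreated (A), PAI-1 only (B), 0.5% Triton only (C), and both (D). Allow five minutes for detergent, then five for active PAI-1 at two to four times the total enzyme molarity. Dilute and read initial slopes.

Your enclosed share is 100 × B/A. It is tempting to discard B because the inhibitor seems not to have worked, but a signal that persists there and collapses in D is exactly what you came to measure. Confirm that extra PAI-1 lowers it no further, and quote 100 × D/C as background.

Findings with tPA are inconsistent across groups, and urokinase needs its own validation. Adjust C for any Triton effect on free urokinase. If it still clearly tops A, substrate entry may be restricted, so use 100 × [1 − (A − B)/C] with that adjusted value.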